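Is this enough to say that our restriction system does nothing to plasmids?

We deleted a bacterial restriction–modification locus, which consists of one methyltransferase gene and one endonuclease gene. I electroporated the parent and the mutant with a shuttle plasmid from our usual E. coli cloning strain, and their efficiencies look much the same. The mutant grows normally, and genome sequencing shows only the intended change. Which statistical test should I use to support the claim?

No test on those counts can support it. Losing the methyltransferase can switch on a silenced nuclease that cuts methylated DNA, including plasmid marked by E. coli Dcm. Your mutant may have traded one strong barrier for another. That requires no extra mutation and spares its own chromosome, so sequencing and growth would look fine. Nobody knows how common this is.

Inactivate just the endonuclease. Using plasmid with unprotected sites, divide that strain's transformants per microgram by the parent's, and calculate the interval from log efficiencies. Only a ratio tightly around one supports your claim. Plasmid purified from the parent is your protected control and should give about one regardless.

Then give all three strains plasmid from E. coli, the parent and the full deletion. Suspect a second barrier if the deletion strongly prefers its own plasmid to the parent's. Also express the methyltransferase in it while growing competent cells. Compared with empty vector, renewed repression should help methylated plasmid and leave its own unaffected.

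For now, report unchanged net transformation, with the system's contribution undetermined.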